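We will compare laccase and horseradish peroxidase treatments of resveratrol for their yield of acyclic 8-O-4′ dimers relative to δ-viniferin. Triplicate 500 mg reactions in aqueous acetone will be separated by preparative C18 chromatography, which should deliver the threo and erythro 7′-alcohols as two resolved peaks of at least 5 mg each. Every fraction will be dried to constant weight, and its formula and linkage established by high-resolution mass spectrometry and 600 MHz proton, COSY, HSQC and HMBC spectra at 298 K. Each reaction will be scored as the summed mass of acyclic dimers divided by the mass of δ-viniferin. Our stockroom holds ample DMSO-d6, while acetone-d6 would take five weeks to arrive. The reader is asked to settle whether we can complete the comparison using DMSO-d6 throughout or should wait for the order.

We need the spectra to tell us whether each weighed fraction is an acyclic 8-O-4′ dimer or δ-viniferin, so let us see whether DMSO-d6 could compromise that call.

The strongest objection concerns stereochemistry. Threo and erythro isomers are commonly assigned from the coupling between H-7′ and H-8′, which depends on conformer populations shaped partly by an intramolecular hydrogen bond. DMSO competes for that bond and can make the two couplings too similar to trust. But our score adds the two masses together, so even if we swapped the labels, the ratio would be unchanged. Their separation happens on the C18 column and owes nothing to the NMR solvent.

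Could we confuse an acyclic dimer with δ-viniferin? The alcohols are C28H24O7 and δ-viniferin is C28H22O6, a difference of one water that mass spectrometry readily resolves. A benzylic alcohol can lose water in the ion source, but NMR gives us an independent distinction, because the dihydrobenzofuran has methine carbons typically near 93 and 57 ppm, whereas both aliphatic methines in the acyclic dimers bear oxygen. DMSO actually helps here by slowing hydroxyl exchange, often letting us see the 7′-OH coupled to its neighboring proton. Shifts will differ somewhat from those in acetone, but we are establishing connectivity from our own COSY, HSQC and HMBC spectra.

Sensitivity and overlap are not obstacles either. These polyphenols dissolve well in DMSO, and 5 mg is ample at 600 MHz. Residual solvent and water, typically near 2.5 and 3.3 ppm, lie clear of the diagnostic methine protons.

Finally, DMSO is hard to remove, which would matter if we weighed material recovered from the NMR tubes. Our fractions are dried to constant weight after chromatography, however, so we have their masses before they meet it, and no later step requires recovering them.

Waiting five weeks would at best make easier a stereochemical assignment that our score does not use. We can go ahead with high confidence and complete the comparison in DMSO-d6 throughout.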